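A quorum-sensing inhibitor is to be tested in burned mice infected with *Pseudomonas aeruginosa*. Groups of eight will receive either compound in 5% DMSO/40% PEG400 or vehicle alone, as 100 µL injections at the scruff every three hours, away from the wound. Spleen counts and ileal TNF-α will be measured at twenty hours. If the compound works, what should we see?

Notice that every animal is heavily dosed with something, and none shows the infection's natural course. When a comparator produces part of the intended change, the remaining gap understates the treatment. Psychologists meet this when a nature video, used as the control for inducing detachment, makes viewers feel detached too.

Here the solvents can make the controls healthier, so expect a reduced difference, possibly none that is detectable. An effective inhibitor could be abandoned.

PEG400 at 40% stops *P. aeruginosa* growing, and this mixture can lower spleen counts and ileal inflammation despite the distant injection site. Matching the vehicle cannot recover an effect once there is little disease left to treat. Select the carrier for inactivity first, beginning with 10–20% w/v sulfobutylether-β-cyclodextrin in water. Confirm that it does not slow the strain's growth, and compare it with saline in infected mice on the same schedule. Use it if both readouts shift little relative to the anticipated benefit, keeping saline and vehicle groups in the final design.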